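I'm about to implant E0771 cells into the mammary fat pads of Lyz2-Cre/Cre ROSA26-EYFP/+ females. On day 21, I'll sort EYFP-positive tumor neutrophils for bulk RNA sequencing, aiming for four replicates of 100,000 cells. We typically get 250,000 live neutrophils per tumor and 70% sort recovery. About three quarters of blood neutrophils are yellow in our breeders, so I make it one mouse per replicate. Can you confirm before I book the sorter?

Reserve three mice per replicate for now. Your breeders' blood could overstate tumor yield nearly fourfold, because labeling depends on location, even in Cre/Cre animals. Allow for about 20% labeling among tumor neutrophils, and about 50% if you also collect monocytes, macrophages or CD11b+ dendritic cells.

Live cells × labeled fraction × recovery then comes to 250,000 × 0.2 × 0.7 = 35,000 per mouse. Rounding up 100,000 ÷ 35,000 gives three mice, or twelve altogether.

The shortfall is not seen everywhere, so verify it in a small day-21 pilot and recalculate. Gate live CD45+ CD11b+ Ly6G+ cells first, then read EYFP against a Cre-negative female carrying the same tumor. Process blood and lung alongside. Lung neutrophils should be positive more often, and alveolar macrophages nearly always, which confirms that the genetics work. Test recombination in DNA from positive and negative neutrophils to learn whether the negatives are unrecombined or simply faint.

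Finally, the yellow minority may have an unusual transcriptome. If your question concerns all tumor neutrophils, drop the EYFP gate and sort on surface markers.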